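How much of a specimen has to survive for you to measure it? Take a spider that has sat in 95% ethanol for years. Its RNA sounds like a lost cause, yet you can recover thousands of coding sequences, probably because removing water slows the decay and broken pieces can be assembled.

Or take the exon junction complex, a group of proteins left on RNA by splicing. Add a detergent that clears away casual partners, and this complex hangs on, because it has shut around the strand. You can still fish out the RNA with it.

Each time, you need only one resilient piece.

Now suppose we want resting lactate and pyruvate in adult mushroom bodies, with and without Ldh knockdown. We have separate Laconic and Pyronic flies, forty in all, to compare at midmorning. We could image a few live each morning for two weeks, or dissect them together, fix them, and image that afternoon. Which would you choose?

Many of you will take the fortnight, expecting fixation to wipe the record. But put the fixative where the ethanol and detergent were, and ask what stays. The sensor does, possibly with its conformation preserved. You would be spending two weeks, and adding day-to-day variation, to avoid losing a signal that remains readable.

Our analogies only suggest that. What justifies the second option is that both sensors retain relative resting differences in this tissue. Dissect promptly in PBS, and fix in ice-cold 4% paraformaldehyde for a single duration between 30 and 45 minutes. Confirm that a 40 mM lactate bath before fixation lowers Laconic's YFP/CFP, then analyse each lobe separately.

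Both ratios drop when their metabolite binds. In knockdown γ lobes, expect Laconic's to rise and Pyronic's to fall. That is less lactate and more pyruvate, suggesting that these resting neurons use Ldh to make lactate.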